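A hasty observer, seeing embryonic neurons spread evenly across stripes of a guidance protein, would say they cannot sense it. But the dose was chosen to repel a different population. On stripes five times stronger, these neurons collect readily.

Long lymph vessel segments invite the same mistake. They seldom alter their contractions under pressure gradients that inhibit short segments, probably because greater resistance reduces the flow. In each case, an insufficient stimulus resembles a missing ability.

**Exercise**

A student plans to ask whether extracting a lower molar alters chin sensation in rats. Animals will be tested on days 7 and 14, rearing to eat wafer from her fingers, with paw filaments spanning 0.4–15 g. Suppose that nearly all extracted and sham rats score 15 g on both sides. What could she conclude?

**Solution**

The maximum force comes from another preparation, and all thresholds above a maximum yield the same score. Like the long vessel, the chin is being understimulated. She cannot conclude that sensation is absent or unchanged, since even a fall from 30 to 18 g would be invisible.

Rats trained to feed continuously in this position have chin thresholds averaging 16–32 g. She should add 26, 33 and 40 g filaments and confirm that three baselines lie within range. She should then compare each side with its baseline and with shams. A rising uninjured threshold can imitate hypersensitivity after nerve constriction, and might do so after extraction.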